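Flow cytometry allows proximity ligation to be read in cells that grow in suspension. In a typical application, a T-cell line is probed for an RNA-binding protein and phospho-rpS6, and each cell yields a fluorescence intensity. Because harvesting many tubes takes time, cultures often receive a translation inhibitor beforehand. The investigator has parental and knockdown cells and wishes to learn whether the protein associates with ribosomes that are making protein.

The dose and duration of the inhibitor deserve the closest attention. It is convenient to leave all the tubes in a strong or irreversible blocker, but ribosomes held on mRNA can lose partners that depend on ongoing translation. Emetine and prolonged, concentrated cycloheximide can both lower the signal while inducing eIF2α phosphorylation, an indicator of initiation arrest. A cytometer registers this loss just as a microscope does.

1. Treat the preservation sample with cycloheximide at 100 µg/ml for 15 minutes at 37 °C. Stagger additions so that every tube is fixed on time.
2. Process a vehicle sample identically as the reference, and knockdown cells as background.
3. Prepare two disruption samples, one with puromycin and one with cycloheximide at 200 µg/ml for one hour. Expect both to be considerably dimmer if the association requires active translation.
4. Blot matched cultures for phosphorylated and total eIF2α. Measure the protein and both phosphorylated and total rpS6 as well, since a change in either epitope can mimic a change in association.
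5. Gate single cells and record mean fluorescence on a linear scale at fixed settings. Calculate the fraction retained as (treated − background)/(vehicle − background).
6. Adopt the preservation treatment only if this fraction is close to one and eIF2α phosphorylation has not risen. Otherwise, decrease the time or concentration, or fix untreated cells.
7. Verify with sucrose gradients that the protein travels with polysomes after mild cycloheximide and shifts out of those fractions after puromycin.

The basis for these conditions is narrow, being one protein in HeLa cells, so they predict a direction only. The contributions of dose and time have not been separated, and eIF2α phosphorylation is a warning sign without a proven causal role. A very short emetine pulse might pass the same checks. Core ribosomal proteins, nascent chains and factors attracted to stalled ribosomes may respond differently.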